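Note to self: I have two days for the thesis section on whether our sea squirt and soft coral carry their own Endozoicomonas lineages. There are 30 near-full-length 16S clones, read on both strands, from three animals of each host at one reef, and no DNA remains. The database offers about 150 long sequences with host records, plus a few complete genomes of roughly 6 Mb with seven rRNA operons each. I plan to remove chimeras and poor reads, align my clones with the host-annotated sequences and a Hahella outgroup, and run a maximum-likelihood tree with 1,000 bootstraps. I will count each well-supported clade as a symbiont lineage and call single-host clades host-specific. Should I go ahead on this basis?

The tree method is routine, so what matters is whether a supported clade really corresponds to a lineage. I am treating each clone as the representative of an organism, yet a clone comes from one gene copy, and these genomes have seven. I have not checked how much those copies differ.

Usually gene conversion keeps rRNA operons nearly identical, which would make my plan safe. But suppose it is inefficient here. One bacterium could carry two or three distinct 16S types, each recovered repeatedly and forming its own clade. Bootstraps would support those clades because the differences are real. With only about five clones per animal, I could also recover one type from the sea squirt and another from the coral by chance, making a shared symbiont look like two specialists.

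Is that stronger than the ordinary account? For deep splits, no, because copies seldom differ by more than a few percent. For shallow splits it is a serious competitor, since one percent is about fifteen positions, enough for strong support. I cannot tell which applies, but the complete genomes let me measure it without DNA.

Sequencing error is less worrying, as I read both strands and scattered errors rarely build supported clades. Chimeras are already being removed, and Hahella is a sensible relative for rooting. Geography cannot readily explain a difference between my hosts, since they share a reef, although three animals each cannot establish absence from either.

I will go ahead with the tree but change the counting rule. This morning I will extract every 16S copy from each complete genome, label it by strain and add it to the alignment, which should take a few hours. If each genome's copies cluster tightly, my deeper clades stand. If they scatter, I will merge clades separated by no more than that within-genome divergence, treating it as a rough yardstick. Surviving single-host groups found in several animals will be called candidate host-associated lineages at this reef. I am fairly confident that much is defensible.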